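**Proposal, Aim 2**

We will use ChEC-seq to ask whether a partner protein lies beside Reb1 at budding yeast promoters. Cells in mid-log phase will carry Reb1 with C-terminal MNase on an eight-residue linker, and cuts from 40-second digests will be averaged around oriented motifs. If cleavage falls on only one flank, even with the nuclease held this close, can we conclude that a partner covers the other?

**Review**

The inference assumes that a short connection centres the probe on the binding site. But a linker only limits movement around the point where it is fixed. If that point is off to one side, the signal can be lopsided, and if it lies on a floppy tail, trimming the linker removes little of the total play.

Here that point is Reb1's C-terminus. This fusion cuts on one side with either eight residues or 33, whereas MNase on the other terminus cuts symmetrically. You would therefore get your predicted result, and could credit a partner with what is probably the geometry of the tag.

Please drop the claim that shortening confines the cuts. It leaves Reb1 and Abf1 patterns essentially unchanged, and with C-terminally tagged Rap1 it removes detectable cleavage altogether. Keep the established linker of about 33 residues, triple FLAG included, and make both N-terminal and C-terminal fusions. Confirm calcium-dependent cutting in each, and consider a flank as possibly covered only where both fusions spare it.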